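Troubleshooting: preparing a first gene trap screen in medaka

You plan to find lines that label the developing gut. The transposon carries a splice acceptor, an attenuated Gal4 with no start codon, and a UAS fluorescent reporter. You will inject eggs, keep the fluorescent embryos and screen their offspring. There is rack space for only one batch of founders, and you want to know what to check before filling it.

The weak point is the attenuated activator in a trap that makes it only as a fusion. In a zebrafish Tol2 trap with 14xUAS, attenuated Gal4-FF gives dimmer embryos and at most a third as many lines as Gal4-VP16. A small screen can come up empty despite some fluorescence. Expect a similar risk in medaka, and check for it. Inject your vector and a Gal4-VP16 version, each with and without transposase. Image at one stage with identical settings, confirming that embryos without transposase stay dark. Raise Gal4-VP16 founders unless your version matches their brightness.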